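Does a reagent act only where its label says? JNJ303 blocks a potassium current in mammalian hearts. It prolongs the zebrafish heart's electrical impulse while barely blocking the corresponding channel, probably through another target, so that current's role gets exaggerated.

Clodronate liposomes, injected into a mouse's abdomen to kill local macrophages, also reach the liver and kill most macrophages there. Outcomes may then be wrongly credited to abdominal cells alone. Both measurements admit effects from outside the intended target.

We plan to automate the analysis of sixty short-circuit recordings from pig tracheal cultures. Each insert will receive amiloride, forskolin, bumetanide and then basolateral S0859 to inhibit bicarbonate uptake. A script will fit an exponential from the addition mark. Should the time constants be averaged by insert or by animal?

Before averaging, ask whether S0859, like those reagents, moves something else that the electrodes register. In human bronchial cultures it briefly raises current despite CFTR block, probably through calcium-activated chloride channels, as CaCCinh-A01 inhibits the rise. If pig cultures do likewise, the fits will understate early inhibition, however they are pooled.

Compare S0859 with vehicle in CFTR-blocked inserts. Subtract that response only if it returns to baseline, which is doubtful here, since S0859 lowers current even in pig cultures lacking CFTR. CaCCinh-A01 is an option if it removes the rise and spares CFTR current. Otherwise, have the script start after any rise ends, and average those time constants by animal.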